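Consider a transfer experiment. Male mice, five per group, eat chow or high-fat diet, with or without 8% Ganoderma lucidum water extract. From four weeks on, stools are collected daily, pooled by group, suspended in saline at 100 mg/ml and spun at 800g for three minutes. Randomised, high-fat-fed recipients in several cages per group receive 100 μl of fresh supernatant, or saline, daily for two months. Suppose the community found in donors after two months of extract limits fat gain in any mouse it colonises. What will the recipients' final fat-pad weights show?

We begin collecting stools after only four weeks of extract, whereas the protective community is defined at two months, so we should ask whether the early transplants carry it. For this to spoil the experiment, the community would have to emerge late and then have too little time to act. However, mouse gut bacteria usually respond to a sustained dietary change within days to a couple of weeks, so most of the shift should already be present. We also collect fresh material daily while the donors stay on treatment. Halfway through dosing, they reach the two-month mark, and recipients get a further month of transplants from then on. Even a slow shift would only trim the benefit.

We therefore expect recipients of stool from extract-treated donors to finish with lighter fat pads than those given saline or stool from untreated high-fat donors. The clearest comparison is between recipients from high-fat donors with and without extract. Untreated chow donors may confer some protection too, and protected recipients may still be fatter than chow-fed mice.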